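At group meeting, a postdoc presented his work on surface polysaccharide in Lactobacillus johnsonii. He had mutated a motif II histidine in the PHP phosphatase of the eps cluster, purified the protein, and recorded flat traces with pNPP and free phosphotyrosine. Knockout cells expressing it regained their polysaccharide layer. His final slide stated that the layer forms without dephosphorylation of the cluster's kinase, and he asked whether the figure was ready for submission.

The slide makes a claim about the kinase, which he never assayed. Losing this histidine can abolish activity on small substrates while sparing activity on the partner protein, so catalysis could explain the rescue.

Before submitting, he should test this variant and a catalytic arginine-to-alanine variant on autophosphorylated kinase, with wild type as a positive control. Only a variant whose normalized phosphotyrosine signal matches the enzyme-free sample after prolonged incubation counts as inactive. His claim gains support if that variant restores the layer while the kinase remains hyperphosphorylated in cells.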